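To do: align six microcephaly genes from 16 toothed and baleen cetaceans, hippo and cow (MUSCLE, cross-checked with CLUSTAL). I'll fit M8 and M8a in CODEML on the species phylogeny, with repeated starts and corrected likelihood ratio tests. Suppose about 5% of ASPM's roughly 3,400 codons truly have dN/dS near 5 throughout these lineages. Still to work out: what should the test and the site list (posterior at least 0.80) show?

Imposing the species tree could misplace substitutions where ASPM's history differs, most plausibly in rapid radiations such as the dolphins. Those conflicts involve short branches carrying few changes, so they might alter a handful of site calls. They should not erase a signal from about 170 codons evolving at dN/dS near 5 across the tree.

M8 should therefore beat M8a decisively, surviving correction for six genes, with a selected class roughly matching the true proportion and ratio. The list at posterior 0.80 or above should contain mostly true sites, probably dozens, but well short of 170, because many will have changed too few times to stand out. Proceed with the species tree.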